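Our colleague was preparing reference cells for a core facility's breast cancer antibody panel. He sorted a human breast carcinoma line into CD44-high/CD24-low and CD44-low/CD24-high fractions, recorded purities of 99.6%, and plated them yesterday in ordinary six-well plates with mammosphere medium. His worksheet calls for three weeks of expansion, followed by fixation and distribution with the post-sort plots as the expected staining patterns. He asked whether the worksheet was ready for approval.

The worksheet needs a different expansion step, because yesterday's plots may not describe the cells he distributes. When transformed mammary cells attach in mammosphere medium, the stem-like fraction can yield epithelial CD24-high cells within a fortnight and the non-stem fraction can die. One reference would be mixed and the other missing, however clean the sort. Supplemented medium with serum can instead sustain both identities for about a month.

We recommended the following revision.

1. Begin with fresh fractions that exceed 99.5% purity.
2. Prepare equal parts DMEM and F12 with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. This is the most important change.
3. Grow both fractions attached for 14 days in this medium and in each alternative, then compare viability, markers and morphology. This check is necessary because the evidence is thin, outcomes differ among laboratories, and his line may be an exception. Serum has not been isolated as the cause of stability, and another serum-free formulation, such as MEGM with pituitary extract, might work.
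4. Expand in the medium that retains both phenotypes, letting each fraction's measured growth determine its plating density and passage schedule.
5. Run CD44/CD24 flow cytometry each week and on fixation day, with the parental line as the gating reference. Look for the mesenchymal, vimentin-positive, cytokeratin-14-negative profile in the stem-like culture, having checked that it applies to this line. Epithelial patches or increasing CD24 should prompt a review of the medium before another sort.
6. Before describing either reference as stem-like, put spare live cells into a sphere assay at 5,000 per well in ultralow-attachment 96-well plates. Dissociate and replate after seven days. Only the stem-like fraction should rebuild spheres, with the other leaving tiny clumps.

Each batch should then go out with plots measured on that finished batch.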